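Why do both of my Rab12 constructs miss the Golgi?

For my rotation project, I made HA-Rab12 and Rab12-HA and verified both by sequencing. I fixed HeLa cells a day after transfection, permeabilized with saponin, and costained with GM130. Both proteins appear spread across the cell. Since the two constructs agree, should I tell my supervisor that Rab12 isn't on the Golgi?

Their agreement doesn't settle it, because both share the same problem. Overexpressing either one floods the cytosol with Rab12, which outshines the portion on the Golgi. Your saponin arrives too late to help, as the soluble protein has already been fixed in place.

What matters is the order: permeabilize, wash, then fix. Use dilute digitonin, which perforates the cholesterol-rich cell surface and mostly leaves organelles alone.

You need chilled buffer containing 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Rinse unfixed coverslips twice, then put them on ice for 5 minutes in buffer plus 40 µg/mL digitonin. Rinse once, give them 5 minutes in five-times-concentrated buffer, and rinse in ordinary buffer. Continue with your usual fixation and antibodies.

The evidence is qualitative and other groups' results are inconsistent, so see for yourself with unextracted and untransfected coverslips in parallel. The haze should clear while GM130 looks normal. If HA now follows GM130, tell your supervisor that there is an extraction-resistant Golgi pool, without ruling out other locations.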